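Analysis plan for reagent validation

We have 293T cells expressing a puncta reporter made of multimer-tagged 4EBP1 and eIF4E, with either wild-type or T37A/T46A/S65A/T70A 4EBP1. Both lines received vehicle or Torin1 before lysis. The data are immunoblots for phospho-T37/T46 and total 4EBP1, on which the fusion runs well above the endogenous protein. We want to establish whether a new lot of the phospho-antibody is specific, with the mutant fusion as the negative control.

Both threonines that this antibody targets are absent from the mutant, making it a suitable negative control. Its residual Torin1 response matters when puncta are scored as an always-on standard, although that finding varies between labs and should be checked before any imaging use. Here only the epitope matters, so we will proceed conventionally. We will divide background-subtracted phospho-signal by total 4EBP1 at the fusion band. The lot passes if the wild-type signal is strong and falls with Torin1, while the comparably expressed mutant remains at background.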